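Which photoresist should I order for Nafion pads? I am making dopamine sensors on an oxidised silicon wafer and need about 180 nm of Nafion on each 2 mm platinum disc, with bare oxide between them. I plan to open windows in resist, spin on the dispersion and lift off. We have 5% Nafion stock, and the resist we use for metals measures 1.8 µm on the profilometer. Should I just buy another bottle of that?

Best answer: Order a thick resist such as AZ 4620 and coat it to 15–20 µm.

Your usual resist is ten times the finished film, but Nafion goes on as a liquid. At about 0.3% solids by volume, 180 nm of polymer corresponds to 60 µm of dispersion. A 1.8 µm step probably stays submerged until late in drying, encouraging one sheet that tears or takes pads with it. Tall walls emerge while the liquid can still separate into individual wells.

Mix one part stock with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure in a convection oven at 120 °C for 20 minutes. Expect roughly 60–420 nm.

Run a coupon first to find a solvent, soak time and agitation that strip the baked resist. Measure thickness on the discs, adjust dilution or speed, and check for rims and missing or bridged pads.

This advice comes from one laboratory's experience with features of a millimetre and up. Thin resist is not proven to fail, so you could coat a second coupon with yours to check.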